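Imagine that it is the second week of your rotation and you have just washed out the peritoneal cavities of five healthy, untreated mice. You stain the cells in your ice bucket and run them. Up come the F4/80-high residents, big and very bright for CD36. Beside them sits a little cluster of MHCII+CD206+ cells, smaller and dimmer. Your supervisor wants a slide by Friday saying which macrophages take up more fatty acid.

Most of you would pick the residents. Bet on the little cluster, because those are the cells that take up more BODIPY C16.

How can that be? Your antibody saw only what was outside a chilled cell. Give MHCII-high macrophages 20 minutes at body temperature and more CD36 appears on their surface. They may be bringing it up from inside, although that is still a hypothesis.

There were better clues than size and brightness. Permeabilize the small cells and you find more CPT1A. Look at their RNA and you find more Cd36 and Pparg. Load them with TMRM and you see greater mitochondrial potential.

So, before Friday, give a million cells 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA, for 20 minutes at 37 °C. Wash twice in cold BSA buffer, stain for viability and subset markers, and run them straight away. Pair the subsets by mouse to get your own estimate of the gap. And don't write that CD36 caused it unless you have blocked or deleted CD36.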